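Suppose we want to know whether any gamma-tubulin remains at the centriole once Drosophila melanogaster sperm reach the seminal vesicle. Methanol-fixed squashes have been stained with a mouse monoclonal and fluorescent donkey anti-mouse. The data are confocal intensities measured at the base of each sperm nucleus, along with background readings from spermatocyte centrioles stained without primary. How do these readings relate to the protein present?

The background comes from a different developmental stage. Write each reading as I = T + P + S + B, for target signal, nonspecific primary binding, secondary binding and diffuse background. Most goat and donkey IgG conjugates give appreciable S at the mature centriolar region, while spermatocytes can give none. Subtraction therefore leaves T + P + S, which can be positive without any target.

Remove S by detecting with alpaca VHH or chicken IgY. Few such conjugates have been checked, so verify that yours alone leaves mature sperm blank. Then assess P there with matched nonimmune mouse IgG.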